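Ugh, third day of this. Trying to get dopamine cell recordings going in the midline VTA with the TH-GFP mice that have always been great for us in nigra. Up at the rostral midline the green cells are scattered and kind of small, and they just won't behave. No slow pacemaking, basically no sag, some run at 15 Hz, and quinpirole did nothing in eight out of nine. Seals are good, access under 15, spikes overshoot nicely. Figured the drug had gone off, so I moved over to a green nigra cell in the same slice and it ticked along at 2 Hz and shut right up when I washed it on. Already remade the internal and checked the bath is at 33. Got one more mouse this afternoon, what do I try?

Those green cells probably aren't dopaminergic. TH-GFP lines label many rostral midline neurons with little or no TH protein, and your nigra control shows the drug and rig work. However, real medial dopamine cells can also fire faster and lack sag and quinpirole responses, so physiology won't settle it.

This afternoon, cut more caudally and start in lateral VTA, just medial to the medial terminal nucleus, where classic dopamine cells are common. If you need medial cells, move into the paranigral and interfascicular nuclei. Add 0.2% biocytin, keep recordings to about 10 to 15 minutes to limit TH washout, then fix and stain for TH, including a filled nigra cell as a control.

Stain a spare rostral slice too. If its unpatched green cells are mostly TH negative, you have your explanation.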